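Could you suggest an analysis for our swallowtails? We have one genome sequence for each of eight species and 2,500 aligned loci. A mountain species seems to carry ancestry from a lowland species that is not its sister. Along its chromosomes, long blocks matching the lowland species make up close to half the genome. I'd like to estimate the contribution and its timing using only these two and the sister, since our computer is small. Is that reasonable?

Yes, go ahead. Species choice and gene flow elsewhere become a worry when single sequences are used to test a contribution of a few percent, where a decisive verdict can flip. Yours is close to half the genome, and events that large appear much less vulnerable, although comparisons are few. You don't need a grid of species sets and models for this question. Fit your triplet in bpp, allowing both directions, and confirm that independent chains converge. Then report the introgression probability and time with their intervals, along with the Bayes factor.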